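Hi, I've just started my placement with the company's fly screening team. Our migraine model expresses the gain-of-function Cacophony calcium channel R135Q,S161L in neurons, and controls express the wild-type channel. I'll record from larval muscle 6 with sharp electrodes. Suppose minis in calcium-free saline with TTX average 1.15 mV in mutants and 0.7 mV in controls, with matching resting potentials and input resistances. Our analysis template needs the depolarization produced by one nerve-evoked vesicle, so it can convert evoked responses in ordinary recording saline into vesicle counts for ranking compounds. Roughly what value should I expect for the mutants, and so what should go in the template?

The usual conversion divides the evoked response by the mean mini, on the assumption that each mini represents one vesicle. Your mutant minis are about 1.6 times the control size, so the issue is whether each vesicle does more or whether some events contain several vesicles.

Matching resting potentials and input resistances make driving force and passive muscle properties unlikely explanations. TTX excludes spontaneous sodium spikes, and calcium-free saline largely removes calcium entry through the mutant channel. It is tempting to conclude that the remaining events must be single vesicles. However, neither treatment immediately removes calcium from intracellular stores. A chronically overactive channel could alter store loading or release, allowing local calcium bursts to discharge several vesicles almost together. A sharp electrode would record those as one large mini.

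Larger vesicles or more postsynaptic glutamate receptors could produce a real increase in quantal size, and the means alone cannot exclude either. Still, the manipulation is a presynaptic calcium channel, which has a more direct connection to release than to vesicle filling or muscle sensitivity. I therefore favor ordinary single events mixed with compound ones. That predicts an amplitude peak near the control value with a long upper tail, whereas larger quanta would shift the whole distribution.

If that reading is right, dividing by 1.15 mV would undercount mutant vesicles by about 40 percent and conceal part of their excess release. A fixed divisor would preserve the ranking among mutant recordings, but it would distort which compounds appear to restore control output.

Expect about 0.7 mV per evoked vesicle in mutants, and enter 0.7 mV for both genotypes. I am moderately confident, since the risk that 1.15 mV includes multivesicular events is inferred rather than demonstrated. As one check, confirm that the main peak of the mutant mini histogram matches the control peak in your ordinary recording saline.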